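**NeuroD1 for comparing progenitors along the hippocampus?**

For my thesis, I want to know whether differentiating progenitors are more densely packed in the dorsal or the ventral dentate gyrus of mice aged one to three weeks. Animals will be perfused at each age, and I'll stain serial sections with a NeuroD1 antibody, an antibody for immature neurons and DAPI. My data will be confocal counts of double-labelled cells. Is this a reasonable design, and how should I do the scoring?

**Accepted answer**

Yes, this is a standard and appropriate use of NeuroD1.

The situation to be wary of is qPCR on whole cultured slices from week-old mice. There, NeuroD1 mRNA stays about the same while new granule cell production falls by around ninety percent, so people should follow doublecortin (DCX) mRNA from the day of cutting instead. The cause hasn't been settled, and it is possible that bulk NeuroD1 measurements mislead in fresh hippocampus as well.

Your animals are perfused and your cells are scored one at a time with a co-marker. A transcript total never enters the analysis, so that concern doesn't touch your design. Here is how I'd do it.

1. Keep fixation time and section thickness the same for every brain, and define the dorsal and ventral boundaries beforehand.
2. Take sections at a fixed interval from a random start, such as every sixth section.
3. Use DCX as your immature-cell marker. Stain both regions and all ages together, including controls without primary antibody and single-stained sections to check bleed-through.
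4. Collect z-stacks with constant settings. Include the hilus as well as the granule layer and its inner border, since progenitors are more widely spread in young pups.
5. Code the files so that the scorer doesn't know the age or region, as far as anatomy allows.
6. Count a cell when a NeuroD1-positive nucleus lies within a DCX-positive cell body across consecutive optical planes. Use a counting frame with exclusion edges to avoid counting cells twice.
7. Divide each count by the volume sampled, giving one dorsal and one ventral density per mouse.
8. Compare the regions as paired measurements within each age, treating the mouse as the replicate.

Describe the result as the density of NeuroD1/DCX double-positive cells, and keep the antibody panel you've planned.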